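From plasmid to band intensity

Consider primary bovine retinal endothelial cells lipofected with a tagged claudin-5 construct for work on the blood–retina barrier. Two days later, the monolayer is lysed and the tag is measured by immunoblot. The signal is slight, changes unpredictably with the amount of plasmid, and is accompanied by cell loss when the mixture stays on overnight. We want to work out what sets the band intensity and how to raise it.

To a first approximation, signal = surviving cells × plasmids delivered per cell × protein made per plasmid.

Adding DNA assumes that the last factor is constant. Yet cytosolic DNA can activate cGAS–STING, then TBK1 and IKKε, then an interferon response that lowers protein output. Raising the second factor may therefore depress the third. It follows that DNA should stay modest, at 2.5 µg per million cells, while the kinases are blocked with 5 µM MRT67307, added to complete medium just ahead of the complexes.

Protecting the first factor requires rinsing off complexes within 4 hours. Internalized DNA remains after that rinse, however, so **the inhibitor has to be restored with the new medium**. Blockade beyond about 24 hours brings no further benefit. Since expression outlasts the drug, withdraw it then and measure at 48 hours.

In human aortic endothelium, this schedule multiplies the signal by about four or five. The mechanism is inferred from expression, and bovine retinal cells need their own check. Test 0–5 µM at the starting DNA dose and at double that dose, then keep the lowest combination giving adequate bands from healthy monolayers.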